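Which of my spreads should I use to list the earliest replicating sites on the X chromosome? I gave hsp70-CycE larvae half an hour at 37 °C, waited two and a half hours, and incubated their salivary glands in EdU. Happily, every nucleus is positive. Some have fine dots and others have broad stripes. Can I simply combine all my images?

Dots alongside broad stripes suggest that your nuclei are at different stages, despite all being positive. A 37 °C shock staggers entry, probably because transcription stops and then resumes unevenly, so pooling would mix later sites into your list. Repeat with half an hour at 35 °C, picking larvae on the verge of pupation to minimize natural replication. Rest them at room temperature and dissect 70–90 minutes after heating ends. Induced nuclei should then be no more than about 20 minutes into S phase. Stocks may differ, so run a short time course around that window first.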